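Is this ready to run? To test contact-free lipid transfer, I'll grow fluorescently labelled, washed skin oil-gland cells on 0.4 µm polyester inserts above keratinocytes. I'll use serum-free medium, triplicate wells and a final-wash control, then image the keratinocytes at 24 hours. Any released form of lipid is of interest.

Not quite, because your cargo must negotiate a narrow passage, and restricted entry makes active material look inactive. Antibiotics can fail against bacteria in implanted catheter pieces, probably because tissue plugs keep the drug out. Your pores might likewise keep large vesicles or droplets from the keratinocytes, and you would wrongly rule out transfer at a distance.

With neutrophils, these inserts can miss transfer that conditioned medium reveals, possibly owing to carrier size. Your cells may differ, so add wells that receive unfiltered medium conditioned by labelled donors for 24 hours. Clear it at 300 × g for five minutes, keeping the oily top layer, and verify that no cells remain. Signal in those wells alone would establish that contact is unnecessary and point tentatively to a large carrier.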